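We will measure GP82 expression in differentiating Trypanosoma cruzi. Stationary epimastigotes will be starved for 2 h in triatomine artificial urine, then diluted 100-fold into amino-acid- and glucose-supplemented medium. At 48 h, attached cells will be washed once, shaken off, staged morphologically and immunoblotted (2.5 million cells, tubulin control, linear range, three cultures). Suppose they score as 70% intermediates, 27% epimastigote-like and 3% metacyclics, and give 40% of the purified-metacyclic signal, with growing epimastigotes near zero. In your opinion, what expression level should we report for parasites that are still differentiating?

The main question is whether mature metacyclics could supply the signal. Each lane of 2.5 million cells contains about 1.75 million intermediates, 675,000 epimastigote-like cells and 75,000 metacyclics. Against an equal load of purified metacyclics, those mature cells contribute about 3 percentage points of the observed 40.

To explain everything, they would need roughly 13 times the GP82 of reference metacyclics, or to have been undercounted 13-fold. Neither is plausible. Even a threefold undercount would leave about 31 points from other cells. Saturation is excluded by working in the linear range.

Subtracting the metacyclic contribution leaves 37 points from 97% of the cells, or about 38% per cell. Assigning all of that to intermediates gives 37/0.70, about 53%, but this assumes that attached epimastigote-like cells are as negative as growing ones. They have been starved and may already have begun expressing GP82, which a bulk blot cannot resolve.

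The appropriate report is that attached, still-differentiating parasites express GP82 at roughly 40% of the metacyclic level, or 38% after correction for mature cells. This is a population average and should accompany the stage counts. The figure of about 53% for intermediates alone is only a conditional estimate.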